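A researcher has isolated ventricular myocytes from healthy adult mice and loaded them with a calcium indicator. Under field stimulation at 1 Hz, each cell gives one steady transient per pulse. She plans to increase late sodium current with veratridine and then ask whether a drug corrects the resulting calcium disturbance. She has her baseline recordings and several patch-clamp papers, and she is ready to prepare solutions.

**1. What would most people try first?**

They would copy a micromolar concentration from the papers. That can be a hundredfold or more too high here, causing irreversible calcium overload and hypercontracture that leave nothing to rescue.

**2. Why might her cells need so little?**

Whole-cell clamp fixes voltage and dialyzes sodium. In an intact cell, a few persistently open channels can prolong depolarization and add sodium on every beat, so sodium/calcium exchange favors calcium loading. This probably explains why trouble begins long before half the channels are modified.

**3. How should she choose the concentration?**

She should start near 20 nmol/L, expecting extra transients within minutes. After more than two minutes of exposure, she should record continuously for 50 seconds and count peaks that match no stimulus. She should lower the dose if cells progressively shorten and raise it slightly if they stay regular, until events persist in cells that survive the whole protocol. The starting value has limited support, so this pilot is her check on it.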